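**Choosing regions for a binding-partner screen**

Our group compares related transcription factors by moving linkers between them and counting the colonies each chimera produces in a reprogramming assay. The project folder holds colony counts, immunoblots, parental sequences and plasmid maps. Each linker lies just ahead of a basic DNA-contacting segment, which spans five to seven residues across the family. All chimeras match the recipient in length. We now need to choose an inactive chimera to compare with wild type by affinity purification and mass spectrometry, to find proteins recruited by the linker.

Complete these steps before booking the screen. An equal-length exchange can carry part of a longer donor cluster into the chimera. Choosing the least active construct may then select for disturbed DNA binding, and the missing partners may have little to do with the linker.

1. **Check the upstream cut against structures or models.** It should follow the preceding domain's last structurally equivalent residue, so that the domain stays intact.
2. **Mark each parent's entire basic cluster.** Include every arginine and lysine in the run, because it can begin ahead of the formal domain boundary.
3. **Anchor the clusters at their first and last residues.** Put the gap within the shorter cluster. A gapless alignment can push the surplus residues into the linker.
4. **Inspect both junctions of every existing chimera.** The cluster must equal the recipient's in sequence, length and charge. This is the decisive check, since any donor residue extending it means that two elements were changed.
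5. **Rebuild constructs that fail.** Take donor sequence up to, but excluding, its cluster, and continue from the start of the recipient's cluster. Accept the new length, because preserving the old one caused the error. Recheck the joins.
6. **Make versions that retain and omit any disputed residue.** Alignment alone cannot show whether it matters. Consider a neutral replacement too, which keeps the spacing while removing the charge.
7. **Repeat the colony assay with wild type and all variants at matched expression.** Only a defect that persists across boundaries supports a linker function. Where published results disagree, compare junctions first.
8. **Screen a chimera that remains defective with the native cluster.** If rebuilding restores full activity, drop that candidate. If it restores some, treat the linker as contributing to activity without being essential.

This precaution rests on one mouse paralog pair, so rely on step 7 to establish its importance for our proteins.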